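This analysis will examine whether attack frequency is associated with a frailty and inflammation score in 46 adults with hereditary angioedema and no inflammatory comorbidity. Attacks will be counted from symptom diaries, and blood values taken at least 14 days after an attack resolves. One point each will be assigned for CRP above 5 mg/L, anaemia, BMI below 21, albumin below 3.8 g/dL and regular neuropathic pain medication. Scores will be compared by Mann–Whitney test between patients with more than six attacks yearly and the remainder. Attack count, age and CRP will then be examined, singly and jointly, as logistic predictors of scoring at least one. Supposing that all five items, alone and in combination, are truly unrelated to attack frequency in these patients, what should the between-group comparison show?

Your score contains CRP, and CRP also appears as a predictor, so it is worth checking whether that overlap could create an association with attacks. Anyone above 5 mg/L automatically scores at least one, which builds a CRP association into the logistic model. Entering CRP at that same cut-off would also cause separation and an unstable odds ratio. But the Mann–Whitney test uses only the score and the attack group. For CRP to shift that comparison, it would have to differ with attack frequency, which your supposition excludes.

Carry-over from attacks could in principle provide such a link, but CRP has a half-life of about 19 hours. Fourteen days allows roughly 18 half-lives, whereas even an excess of 100 mg/L needs only about seven to fall below 1 mg/L. Albumin and haemoglobin can recover more slowly, but the fluid shifts of an attack should settle within days, and your supposition also rules out lasting differences.

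The score could also bunch at its floor. If each item occurs independently in roughly 10–20% of patients, the mean score would be 0.5–1, and about 15–27 of your 46 patients would score zero. That produces many ties and limits sensitivity to a real effect, but it does not push either group upwards. A tie-corrected or permutation version of the test handles it.

You should therefore expect similar score distributions and a non-significant comparison, with about a 5% chance or less of a false positive at the usual threshold. With reasonably balanced groups, a chance difference of roughly a quarter of a point in mean score would be unremarkable. CRP may well predict scoring at least one, but that follows from the score's definition and says nothing about attack frequency.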